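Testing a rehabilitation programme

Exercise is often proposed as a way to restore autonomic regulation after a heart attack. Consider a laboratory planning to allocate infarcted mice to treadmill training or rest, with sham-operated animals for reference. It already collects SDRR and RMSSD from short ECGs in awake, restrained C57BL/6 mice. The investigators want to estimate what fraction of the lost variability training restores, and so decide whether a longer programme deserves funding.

Recovery can be measured only where there is a deficit. Restraint leaves C57BL/6 variability so low that infarction scarcely reduces it, and useful training could appear worthless. Use C57BL/6 × 129 F1 hybrids, whose three- to fourfold higher baseline permits a decline of about 60–80%, and allow for roughly half dying after infarction. Because reports conflict, first confirm the higher baseline with ten-minute recordings of both backgrounds under the intended conditions. Then establish that resting infarcted mice fall below shams before calculating any fraction restored.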